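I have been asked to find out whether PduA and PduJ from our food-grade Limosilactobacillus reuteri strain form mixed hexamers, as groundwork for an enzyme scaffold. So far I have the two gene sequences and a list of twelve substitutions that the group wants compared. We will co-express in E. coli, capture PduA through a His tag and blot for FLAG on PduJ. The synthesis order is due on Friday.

If I order everything with C-terminal tags, I risk a wild-type band too faint for comparing mutants. Synechocystis CcmK4 is my warning: it seems to be proteolysed when tagged there, and works best with N-terminal His alongside C-terminally FLAG-tagged CcmK3. I cannot assume that solution transfers to Pdu proteins. So Friday's order will cover only wild type, in all four combinations of tag positions, plus His-tagged PduA with FLAG-tagged PduA to show efficient mixing. I will co-express these side by side, and the arrangement with intact, plentiful bait and the strongest partner band gets the substitutions.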